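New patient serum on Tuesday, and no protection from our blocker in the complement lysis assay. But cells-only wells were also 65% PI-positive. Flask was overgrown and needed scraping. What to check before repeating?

Check the cells first. With 65% dead without serum, the run says nothing about the blocker, and overgrowth plus scraping is the likely cause.

Passage twice or thaw a fresh vial, harvest at 70 to 80% confluence with Accutase or EDTA, and confirm over 90% viability and retained antigen staining. If cells start healthy but die during a mock incubation, check the buffer and washes. If PI disagrees with trypan blue, check the gate and PI concentration.

Then titrate heat-inactivated patient serum with a fixed complement source, choosing a dilution that gives submaximal lysis. Repeat with blocker added 30 minutes beforehand, alongside cells-only and complement-only wells and a serum it has protected against before. Save the new serum until background death is below about 10%.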